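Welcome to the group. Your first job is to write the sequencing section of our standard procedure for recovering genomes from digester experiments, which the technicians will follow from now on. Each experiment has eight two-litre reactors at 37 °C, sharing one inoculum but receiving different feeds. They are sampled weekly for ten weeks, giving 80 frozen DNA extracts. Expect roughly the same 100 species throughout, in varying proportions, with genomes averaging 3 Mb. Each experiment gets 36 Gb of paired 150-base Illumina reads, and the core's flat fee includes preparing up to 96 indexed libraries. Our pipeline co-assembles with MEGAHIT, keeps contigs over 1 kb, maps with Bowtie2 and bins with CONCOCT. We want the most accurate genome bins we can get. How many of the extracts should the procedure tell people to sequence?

The community amounts to about 300 Mb, so 36 Gb gives an average of 120-fold coverage in total. Across all 80 extracts that is 1.5-fold each, whereas 20 extracts would get sixfold each. Library preparation costs the same either way, so I need to decide whether spreading the reads thinly does harm.

Would assembly suffer? MEGAHIT sees the pooled reads, and roughly the same species occur throughout, so total coverage is about the same however I divide it. More samples could introduce more strain variation, but a shared inoculum limits that concern. Are the extra samples redundant? Adjacent weeks may be similar, but different feeds and changing proportions provide the contrasts CONCOCT uses to separate genomes, and I cannot know beforehand which extracts will show them best.

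Counting noise is the more serious objection. At 1.5-fold coverage, a 1 kb contig receives only about five read pairs per sample, giving roughly 45% sampling error, and rarer species will often have zeros. With 20 extracts it would receive about 20 pairs, with 22% error. Yet it collects about 400 pairs overall in both designs, so the noisier measurements are offset by having four times as many. The information is still there, although CONCOCT works on log-transformed coverage and may use very sparse counts inefficiently, particularly for short contigs from rare organisms. Results differ between labs on whether this makes the bins less accurate.

Does that risk justify leaving extracts in the freezer? I don't think so, because counts from neighbouring weeks in one reactor can be summed afterwards to give fewer, deeper profiles. A contrast from an extract that was never sequenced cannot be recovered that way.

I would write that all 80 extracts are to be sequenced, individually indexed and pooled evenly at about 0.45 Gb each. On the first experiment, I would compare bin completeness and contamination with and without merging adjacent weeks before fixing the analysis settings. I am confident in sequencing all 80, and less sure that 80 separate coverage columns will bin best.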